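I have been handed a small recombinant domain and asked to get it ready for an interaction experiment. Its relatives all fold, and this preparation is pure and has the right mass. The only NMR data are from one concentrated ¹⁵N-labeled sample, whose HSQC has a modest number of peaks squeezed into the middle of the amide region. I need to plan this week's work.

Refolding would be premature. If folded molecules are clumping, their rigid cores will be invisible and I will see only floppy parts. I'll first rerun at about 20 μM with far more scans, stepping CHAPS up to around 10 mM at unchanged pH and temperature. The precedent is slim, so I'll judge by whether dispersed peaks appear. If many do, I'll keep this preparation. Detergent might block the interaction, so I'll also add unlabeled domain to labeled partner without it, looking for weakened or shifted peaks against a nonbinding control.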